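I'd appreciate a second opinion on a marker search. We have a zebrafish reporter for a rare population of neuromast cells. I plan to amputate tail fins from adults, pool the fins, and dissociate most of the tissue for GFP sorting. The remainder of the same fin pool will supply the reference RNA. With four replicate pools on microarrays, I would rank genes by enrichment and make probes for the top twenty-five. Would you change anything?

Your plan is sound. The case in which I would distrust the highest ranks is a sort from whole larvae compared with mixed-stage animals. There, pancreatic enzymes can fill the leading positions while real markers trail at around 100 or beyond, maybe from pancreatic cells being collected and maybe from carry-over measured against younger fish.

Your starting tissue is amputated fin, which contains no pancreas to contribute either cells or RNA, and your reference comes from that same tissue. Neither route is available, so you have no need for an elastase check or a deliberately deep search.

Set the gate using reporter-negative fins, exclude dead cells and doublets, and compare each sort with its own pool. Rank the genes that are consistently enriched across the four replicates. As with any bulk reference, genes shared with the surrounding tissue will score modestly even when your cells express them.

Go ahead with probes for the top twenty-five, and keep those that in situ hybridization on intact fins places in your labelled population.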